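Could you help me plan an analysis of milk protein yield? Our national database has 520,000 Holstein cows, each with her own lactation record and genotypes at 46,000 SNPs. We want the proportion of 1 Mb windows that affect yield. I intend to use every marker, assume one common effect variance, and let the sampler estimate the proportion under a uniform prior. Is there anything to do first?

Go ahead as you propose. A preliminary run on thinned markers, followed by fixing the proportion, is useful when SNPs far exceed records, because the direct estimate can then climb toward one. You have about eleven cows for every SNP, so you can skip that stage.

Keep the common variance and the whole panel. At each iteration, sample the proportion from Beta(1 + included windows, 1 + excluded windows). Run chains from well-separated starting points, make your normal convergence checks, and report the posterior mean and credible interval.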